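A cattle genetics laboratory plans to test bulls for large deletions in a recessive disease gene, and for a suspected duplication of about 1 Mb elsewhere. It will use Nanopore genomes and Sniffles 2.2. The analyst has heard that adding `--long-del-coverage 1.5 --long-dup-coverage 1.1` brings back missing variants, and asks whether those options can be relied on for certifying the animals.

**1. What happens without the options?**

At human PRKN, Sniffles can call one large deletion while its coverage filter rejects a larger one on the other allele, so a compound heterozygote appears to be a carrier. Large SNCA gains are missed too. Cattle loci could be vulnerable as well.

**2. How dependable is the remedy?**

It recovers that PRKN deletion, but success in a bovine gene needs demonstrating, and false calls may come with it. It does not recover the gains, and neither does realigning with NGMLR. Optical mapping finds them.

**3. What should the laboratory do?**

Begin with an animal known to carry a large variant. Run every alignment with and without the options, and verify new calls through depth and junction reads in IGV. Plot depth over each locus and its flanks, reading 0.5, 1.5 and 2 times the diploid baseline as one, three and four copies. Use optical mapping for the suspected duplication and any unmatched shift, and certify a bull only once all clear shifts are accounted for.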